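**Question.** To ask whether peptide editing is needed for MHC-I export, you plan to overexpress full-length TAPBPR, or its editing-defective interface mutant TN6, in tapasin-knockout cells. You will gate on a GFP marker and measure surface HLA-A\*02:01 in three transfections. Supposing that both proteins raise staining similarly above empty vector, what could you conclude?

**Model answer.** The design treats a disabled but plentiful component as inactive. Such components often retain some function, which quantity magnifies. A hormone reporter in plant cells, for instance, is expressed even without hormone, and overnight accumulation of its product probably explains why induction becomes masked. Here TN6 supplies the inflated baseline, inviting the unsupported conclusion that editing contributes nothing to export.

TN6 loses binding to folded MHC-I, but with its native anchor and tail it still rescues, probably by chaperoning nascent molecules. The result therefore leaves editing's contribution unmeasured. Repeat with both luminal domains fused to the HLA-G transmembrane domain, so that they reach the surface. Accept rescue as a proxy for editing only if the wild-type chimera works and the TN6 chimera stays near empty vector.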